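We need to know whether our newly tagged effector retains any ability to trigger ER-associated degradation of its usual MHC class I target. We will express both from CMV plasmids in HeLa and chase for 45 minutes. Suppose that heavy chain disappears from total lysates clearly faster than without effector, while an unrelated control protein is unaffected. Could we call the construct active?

Heavy expression can distort a turnover measurement, because the cell can dispose of only so much at once. CMV-driven MHC class I may remain mostly stable despite binding abundant effector, probably for that reason. Anyone measuring efficiency, or interpreting a negative result, should first reduce the substrate with a promoter such as SFFV U3.

Your question, though, is whether there is any activity, and your supposed result is positive. Saturation may well occur in your cells, but it can only conceal effector-dependent loss and cannot create it. Use the CMV plasmids as planned, and if you see that faster decline, conclude that the tagged effector is active.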